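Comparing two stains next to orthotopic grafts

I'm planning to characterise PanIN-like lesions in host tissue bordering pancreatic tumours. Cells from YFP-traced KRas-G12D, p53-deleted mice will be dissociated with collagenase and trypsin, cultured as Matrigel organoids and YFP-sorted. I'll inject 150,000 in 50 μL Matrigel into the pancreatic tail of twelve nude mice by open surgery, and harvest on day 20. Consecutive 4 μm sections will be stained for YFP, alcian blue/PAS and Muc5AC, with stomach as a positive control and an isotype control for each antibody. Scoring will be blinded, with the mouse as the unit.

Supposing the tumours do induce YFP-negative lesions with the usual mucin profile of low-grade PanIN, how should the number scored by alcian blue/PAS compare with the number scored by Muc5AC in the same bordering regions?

The two stains detect closely linked features of the same cells. Alcian blue/PAS shows the acidic and neutral carbohydrates on mucins, while the antibody detects Muc5AC, a gastric-type mucin that is absent from normal pancreatic ducts but appears from the earliest PanIN stages. Low-grade PanIN cells typically have abundant apical mucin that is positive by both methods. The lesions are also tens of micrometres across or more, so consecutive 4 μm sections will nearly always pass through the same ones.

One might wonder whether surgical injury, or changes acquired in organoid culture, could be responsible for the host lesions. That bears on what causes them, but it would only affect this comparison if it produced a substantial population positive for one stain alone. You have specified lesions with the usual low-grade PanIN mucin profile, and both stains are being read on those same structures, so their cause does not alter the expected agreement.

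A few mismatches will occur where a small lesion ends between sections or Muc5AC staining is patchy, and these may slightly favour alcian blue/PAS. Matching individual YFP-negative lesions across sections and comparing the paired counts for each mouse will show this clearly.

You should expect approximately equal numbers, with a ratio close to 1:1 and the great majority of lesions positive for both alcian blue/PAS and Muc5AC.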